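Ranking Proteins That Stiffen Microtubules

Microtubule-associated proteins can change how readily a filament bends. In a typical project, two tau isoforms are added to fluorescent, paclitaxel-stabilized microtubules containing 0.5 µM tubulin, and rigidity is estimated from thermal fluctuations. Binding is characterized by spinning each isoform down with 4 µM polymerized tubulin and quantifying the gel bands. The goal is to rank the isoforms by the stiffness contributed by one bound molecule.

The ranking depends on knowing how much tau is on the filaments during the bending measurement. Obtain that number directly for both isoforms.

Prepare sedimentation mixtures with 0.5 µM tubulin, enlarged eightfold to give readable pellets. Keep the fluorophore, stabilizer, buffer and temperature as they are under the microscope, and include every tau concentration examined there. Subtract tau that sediments without microtubules, divide the remaining moles by the moles of pelleted tubulin dimer, and compare rigidity at equal values of this ratio.

Computing the ratio from the 4 µM data assumes that an apparent Kd and Bmax remain valid with much less polymer. With actin filaments, that assumption can work for one protein yet overestimate a close relative's binding about twofold, enough to reverse a close ranking. Further replicates repeat the bias. Correcting free ligand for depletion is still required, but cannot establish that the constants transfer.

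The evidence from actin is slight, the cause is unknown, and microtubules may differ. Trust an extrapolated curve only for an isoform and range where it agrees with matched measurements.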